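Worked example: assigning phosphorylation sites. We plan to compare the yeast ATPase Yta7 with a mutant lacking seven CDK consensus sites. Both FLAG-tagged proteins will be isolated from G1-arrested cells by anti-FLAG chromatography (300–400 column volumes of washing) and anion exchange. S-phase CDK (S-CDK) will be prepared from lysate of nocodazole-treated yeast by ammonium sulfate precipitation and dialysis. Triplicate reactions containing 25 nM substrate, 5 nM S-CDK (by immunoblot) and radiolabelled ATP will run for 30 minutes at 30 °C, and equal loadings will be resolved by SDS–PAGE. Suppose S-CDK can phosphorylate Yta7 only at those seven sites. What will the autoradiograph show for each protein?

If S-CDK were the only kinase present, wild-type Yta7 would be labelled and the seven-site mutant would not. The prediction therefore depends on what else each preparation brings into the reaction.

A kinase could accompany Yta7, but hundreds of column volumes of washing followed by anion exchange make substantial carryover unlikely. The S-CDK preparation is a different matter. Ammonium sulfate precipitation and dialysis yield a crude protein fraction, with no step that selects for one kinase. It will probably contain casein kinases and many others, including Cdc5 and mitotic CDK from the nocodazole arrest. The immunoblot establishes 5 nM S-CDK but says nothing about these enzymes, whose combined activity could easily match or exceed it. Yta7 is large, with many other serines and threonines and an acidic N-terminal region well suited to CK2.

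Adding the same fraction to both reactions does not remove this problem. Phosphorylation outside the seven sites adds signal to both bands, shrinking their ratio and falsely suggesting additional S-CDK sites. Nor can the difference be assigned cleanly to S-CDK, since mitotic CDK can use the same consensus sites. Omitting the kinase preparation would give a reassuringly blank lane, because the contaminants would be omitted too.

The autoradiograph will most likely show labelled Yta7 in both lanes, among other labelled proteins from the crude fraction. The mutant may be weaker or nearly as strong as wild type, but is unlikely to be blank, even though S-CDK cannot phosphorylate it. Assigning the sites requires affinity-purified Clb5–Cdc28, ideally with a further chromatography step and a control showing that Sic1 abolishes labelling. With that preparation, wild type should give a clear band and the mutant only background.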